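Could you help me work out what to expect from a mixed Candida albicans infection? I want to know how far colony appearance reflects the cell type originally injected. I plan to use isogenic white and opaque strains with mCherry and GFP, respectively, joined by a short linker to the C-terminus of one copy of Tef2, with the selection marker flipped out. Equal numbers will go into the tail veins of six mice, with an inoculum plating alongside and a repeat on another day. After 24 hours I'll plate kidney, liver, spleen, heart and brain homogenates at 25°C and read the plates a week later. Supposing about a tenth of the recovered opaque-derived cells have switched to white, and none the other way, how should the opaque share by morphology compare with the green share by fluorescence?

Colony morphology and fluorescence record different things. The tag is encoded in the genome, and TEF2 is strongly expressed in both cell types, so colour identifies the strain you injected even after a switch. Morphology mainly reflects the state of the cell that founded the colony, and plating at 25°C generally preserves that state.

The opaque share by morphology should therefore be about nine tenths of the green share. If an organ gives 50% green colonies, expect about 45% opaque, 5% green but white in form, and 50% red and white. If it gives 20% green, expect about 18% opaque. Essentially every opaque colony should be green, and every red colony should be white.

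Could the two Tef2 fusions slow growth unequally? To alter this comparison, a tag would have to favour switched over unswitched cells, but both carry the same GFP fusion, and your one tenth already refers to recovered cells. A cost of GFP relative to mCherry would lower the green and opaque shares together, leaving their ratio at 0.9. You are also scoring both traits on the same colonies, after a week in which even slightly slower growers will have appeared.

Colony appearance will thus be a good guide to the injected cell type, undercounting the opaque-derived population by about a tenth of its size, with the difference visible as green colonies of white morphology.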